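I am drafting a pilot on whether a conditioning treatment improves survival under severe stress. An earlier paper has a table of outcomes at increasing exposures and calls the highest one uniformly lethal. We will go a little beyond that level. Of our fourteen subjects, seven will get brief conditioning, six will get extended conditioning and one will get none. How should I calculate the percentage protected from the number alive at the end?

Tables like that often come from spreading a few subjects over many exposure levels. The top level may have been tried just once, with that one death becoming "uniformly lethal." Individuals and setups vary enough that a somewhat stronger exposure elsewhere could spare half of an untreated group. The percentage alive therefore cannot be read as the percentage protected.

Find the number of untreated subjects, n, behind that row and calculate 1 − 0.05^(1/n). This is the highest survival rate consistent with their all dying, at one-sided 95% confidence. One death leaves room for 95% survival, six for 39% and thirty for 10%. A change of apparatus adds more doubt, and only untreated runs in yours will show how well the figure carries over.

Meanwhile, design for some controls to live. Drop one conditioning schedule, allocate seven subjects to each remaining group by lot, and expose them side by side. Estimate protection as the difference in survival, and apply Fisher's exact test. Only a dramatic effect will show at this size. If the result is unclear, give the counts and say that the pilot cannot tell whether conditioning helps.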